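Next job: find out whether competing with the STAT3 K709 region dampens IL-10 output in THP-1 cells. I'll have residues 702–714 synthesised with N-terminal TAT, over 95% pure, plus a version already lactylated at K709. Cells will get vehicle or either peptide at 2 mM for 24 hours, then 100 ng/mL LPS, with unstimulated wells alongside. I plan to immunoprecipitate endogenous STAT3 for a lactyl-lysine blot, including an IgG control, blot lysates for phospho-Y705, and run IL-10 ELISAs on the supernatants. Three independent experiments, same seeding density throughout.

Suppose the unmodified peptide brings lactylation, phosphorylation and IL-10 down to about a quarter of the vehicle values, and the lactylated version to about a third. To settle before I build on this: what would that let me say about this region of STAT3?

It would let me say almost nothing specific about this region. I could report only that two TAT peptides at 2 mM both reduce STAT3 lactylation, phosphorylation and IL-10.

Could the tag or the sheer peptide load be responsible? TAT peptides are usually used at a few to tens of micromolar, so my dose is roughly a hundredfold higher. That much polycation for 24 hours is likely to damage membranes and disturb metabolism, and it may also bind LPS and blunt the stimulus. Sick or poorly stimulated cells would make less IL-10, lose the autocrine signal that drives Y705 phosphorylation, and could make less lactate. All three readouts could fall together without any competition at K709, and neither vehicle nor IgG controls for that.

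The lactylated peptide adds to the doubt. If the unmodified one acts as a decoy substrate, a version with its lysine already occupied should be much weaker. A quarter versus a third is barely a difference across three experiments. Both might compete for a binding partner regardless of lactylation, but these data cannot separate that from a nonspecific effect.

I'll first titrate from about 1 to 50 µM alongside TAT alone and a scrambled TAT peptide, measuring viability and TNF to check cell health and LPS responsiveness. Suppression by the native sequence alone, in healthy cells, would implicate the region. Assigning it to K709 would then take a K709R mutant.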